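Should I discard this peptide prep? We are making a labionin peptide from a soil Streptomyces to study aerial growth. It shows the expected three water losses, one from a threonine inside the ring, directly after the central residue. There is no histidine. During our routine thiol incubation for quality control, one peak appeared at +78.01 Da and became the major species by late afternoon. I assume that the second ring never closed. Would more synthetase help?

Verify the rings independently of thiol labeling before you change anything. Look for no iodoacetamide adduct (+57.02 Da) and suppressed fragmentation within the rings. Then use hydrolysis, derivatization and LC-MS to distinguish labionin from lanthionine plus dehydroalanine, which has the same mass.

Your adduct cannot settle this, because your threonine became dehydrobutyrine (Dhb). Although the adjacent quaternary carbon looks protective, labionin formation can strongly activate that Dhb, probably by distorting it. Correctly cyclized material may be mostly labeled within five hours.

To test this, replace the ring-forming serines and cysteine with alanine, and confirm that this linear control still has its threonine dehydrated. Incubate each peptide at about 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Calculate adduct/(adduct + unreacted) at one and five hours. The evidence for activation comes from only one scaffold, so the control matters.

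If labionin is confirmed and its single adduct grows while the control barely reacts, activated Dhb explains your peak and you can keep the prep.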